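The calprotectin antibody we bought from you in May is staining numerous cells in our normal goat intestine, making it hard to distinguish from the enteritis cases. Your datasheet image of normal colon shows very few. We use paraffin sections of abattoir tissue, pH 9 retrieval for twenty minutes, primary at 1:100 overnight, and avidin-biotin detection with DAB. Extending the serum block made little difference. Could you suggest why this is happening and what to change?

My first suspect is endogenous biotin. Heat retrieval at pH 9 unmasks it, and avidin-biotin reagents then bind regardless of any serum block. Avidin can also stick to mast cell granules. Switching to a biotin-free HRP polymer solves both problems, provided it does not recognise goat immunoglobulin. To keep your current kit, try blocking with avidin and then biotin for 15 minutes each after retrieval.

The next possibility is endogenous peroxidase, particularly in eosinophils, which are often plentiful in goat intestine. If you do not already quench, use 3% hydrogen peroxide for 10 to 15 minutes before the primary.

The primary may also be too strong at 1:100 overnight. Try 1:200, 1:500 and 1:1,000 on normal and enteritis sections together, and compare citrate retrieval at pH 6. You will need to retitrate with a polymer anyway, as it is often more sensitive.

Finally, some staining may be real. Calprotectin is present in neutrophils, monocytes and recently recruited macrophages, and apparently healthy abattoir goats often carry coccidia or worms. Our datasheet image should not be taken as the baseline for your animals, especially in small intestine.

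One run on serial sections of a normal block should separate these causes. Retrieve and quench as you currently do, then give one section DAB alone, one avidin-biotin complex plus DAB, one everything except primary, and one the full protocol. Staining with DAB alone means peroxidase. If it first appears with the complex, it is biotin or avidin binding. If it first appears in the no-primary section, the secondary is probably binding goat immunoglobulin in plasma cells, so use one cross-adsorbed against goat. Staining only with the full protocol points to excess primary or real calprotectin.

If convincing leucocytes remain after titration, check an adjacent H&E for parasites and inflammation, then compare positive cells per square millimetre in matched gut segments. If the pattern still looks wrong, send us the control images and lot number so we can investigate the antibody.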